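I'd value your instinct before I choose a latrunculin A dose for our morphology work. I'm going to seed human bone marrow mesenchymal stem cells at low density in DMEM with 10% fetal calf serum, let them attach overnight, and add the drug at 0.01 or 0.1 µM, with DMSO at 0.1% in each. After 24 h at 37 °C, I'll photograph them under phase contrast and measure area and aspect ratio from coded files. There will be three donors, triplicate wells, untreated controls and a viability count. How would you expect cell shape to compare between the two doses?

Let's start with what the drug does. Latrunculin A binds actin monomers with a dissociation constant of roughly 0.2 µM and keeps them out of filaments. At 0.01 µM, simple binding gives us about 5% of available monomer occupied, which a cell should easily accommodate. At 0.1 µM we get roughly a third, enough to weaken stress fibers and protrusions, though short of the wholesale collapse expected around 1 µM.

We might worry that the cells will soak up the drug, since their internal actin concentration is far higher than either dose. But ten thousand cells hold very roughly a few picomoles of monomer, whereas a milliliter of medium supplies 10 or 100 pmol of drug and only a fraction of that monomer binds it. At low density, depletion should be small.

Next we should ask whether the effect lasts for 24 h in serum. Protein binding, some drug loss and cellular adaptation could all soften it. To make the doses look alike, though, they would have to remove most of the activity at 0.1 µM. Latrunculin A routinely works in serum-containing medium and holds up better there than latrunculin B, so partial weakening is more likely than disappearance. The DMSO is matched between doses and should do little to shape at 0.1%.

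So we should expect cells at 0.01 µM to look much like untreated ones, well spread and fibroblast-like. At 0.1 µM they should be visibly but moderately altered, with less elongated, more irregular outlines, some retraction and generally lower aspect ratios, while mostly staying attached and viable. Area will probably fall somewhat, but it is the less dependable measure, because a cell can shorten and broaden without losing much footprint. If we want a measurable shape change, 0.1 µM is the dose to choose.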